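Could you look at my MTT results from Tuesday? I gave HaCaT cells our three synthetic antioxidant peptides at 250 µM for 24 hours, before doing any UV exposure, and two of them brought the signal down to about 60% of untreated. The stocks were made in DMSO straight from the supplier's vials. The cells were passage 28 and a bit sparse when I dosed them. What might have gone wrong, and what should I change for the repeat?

My first suspect is DMSO, since a 10 mM stock gives 2.5% at this dose. Next is residual trifluoroacetate (TFA), as peptides usually ship as TFA salts, then toxicity from the peptides themselves. Sparse cells worsen all three, while passage 28 is unlikely to matter.

Repeat at 70% confluence with 10 to 250 µM peptide. Use water for stocks where possible, or keep DMSO matched and ideally at 0.1%. Include Tuesday's DMSO concentration alone and sodium TFA at about 1 mM, and check for yellowing medium. If TFA is responsible, order acetate salts.

If both controls are healthy, use the highest harmless dose for UV work. Should the two contain cysteine, try catalase, since thiols can generate peroxide in medium. Cysteines at uncapped ends may make a peptide toxic, so if yours have them, compare an acetylated, amidated version. Wash before adding MTT, and count cells to distinguish death from slower growth.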